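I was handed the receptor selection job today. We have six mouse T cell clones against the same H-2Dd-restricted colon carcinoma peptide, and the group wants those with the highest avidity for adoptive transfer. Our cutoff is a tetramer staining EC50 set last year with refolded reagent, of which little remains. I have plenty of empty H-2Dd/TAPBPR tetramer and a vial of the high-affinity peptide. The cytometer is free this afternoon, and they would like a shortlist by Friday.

The shortlist depends on EC50, which reflects the reagent as well as the clone. To use today's slot I would have to load for about an hour, and that is too short for H-2Dd. TAPBPR spreads the groove, so even this peptide will settle in slowly. Extra washing won't rescue it, since bound chaperone stays above the filter with the tetramer. I would expect EC50s around 2.5 times those from a fully loaded batch, enough to reject good clones. I can't simply divide by that factor, because it comes from a single peptide. Nor can I assume that heat or more peptide would buy back the time.

So tonight I will add peptide in tenfold molar excess over MHC monomer and leave it at 4 °C until morning. I'll set up irrelevant-peptide and no-peptide tubes too.

Tomorrow I'll block with a tenfold molar excess of biotin for one hour at room temperature. Each preparation then gets its own 100 kDa spin filter and about 1,000 volumes of PBS.

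SDS-PAGE of the retained material decides whether I proceed. I should see heavy chain, β2-microglobulin, streptavidin and the fluorescent protein throughout, but TAPBPR at 45–50 kDa only in the no-peptide lane. If it lingers elsewhere, I'll extend loading and confirm that the peptide binds before rewashing. Clean material keeps for up to three weeks at 4 °C.

Then I'll titrate one batch on all six clones, with the irrelevant control, and spend the remaining refolded tetramer on a parallel curve for one clone. Full curves matter because saturation can conceal poor loading. Even properly exchanged H-2Dd can have an EC50 two to three times that of refolded material while staining well at 1 µg/mL, so I must recalibrate last year's cutoff before discarding anything.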